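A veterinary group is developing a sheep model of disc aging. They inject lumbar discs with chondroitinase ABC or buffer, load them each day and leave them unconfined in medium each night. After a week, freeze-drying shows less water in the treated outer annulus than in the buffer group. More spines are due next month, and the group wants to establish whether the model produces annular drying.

Let F be the water content at dissection, c the change in buffer-injected discs, and t the change in enzyme-injected discs. The balance supplies B = F + c and E = F + t. Drying means that t is negative, but the usual comparison gives E − B = t − c, which can also be negative because c is positive.

That is a real possibility. Control outer annulus can swell in culture, probably because its surrounding muscle and ligament are gone, so papain-treated bovine discs can look dry at nearly native hydration. The evidence is limited and laboratories disagree. Check it in sheep with a fresh-versus-buffer pilot, which will also guide sample size.

Solving for t requires F. Randomize each sheep's discs among day 0, buffer and enzyme groups, wash them identically, and sample the first group at dissection. Keeping regions separate, calculate water (%) = 100 × (wet − dry)/wet. Estimate B − F, E − F and E − B, accounting for animal and adjusting the intervals for multiple comparisons.

Negative E − F supports drying, positive B − F shows control swelling, and both may occur. Call treated tissue unchanged only if its interval fits within a preset margin.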